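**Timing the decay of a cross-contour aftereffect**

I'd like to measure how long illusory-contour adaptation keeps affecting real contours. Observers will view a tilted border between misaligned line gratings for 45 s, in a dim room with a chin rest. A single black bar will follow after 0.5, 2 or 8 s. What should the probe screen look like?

**Best answer**

Your probe has to detect a fading signal in a different display from the one that created it. Any change in the surrounding pattern can reduce an aftereffect, maybe because adaptation partly belongs to its original scene.

If the gratings are missing from the probe, even the first point could lie near zero. You would lose the curve, or conclude that transfer ends within half a second.

Avoid relying on gray, which can obscure this transfer even at equal mean luminance. Lay the bar over the same gratings with the misalignment removed, their lines falling halfway between the old positions. At the shortest delay, compare this with gray and orthogonal lines, each against its own unadapted baseline. Once the matched probe gives a measurable shift, use it at all three delays, keeping the intervening screen the same.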